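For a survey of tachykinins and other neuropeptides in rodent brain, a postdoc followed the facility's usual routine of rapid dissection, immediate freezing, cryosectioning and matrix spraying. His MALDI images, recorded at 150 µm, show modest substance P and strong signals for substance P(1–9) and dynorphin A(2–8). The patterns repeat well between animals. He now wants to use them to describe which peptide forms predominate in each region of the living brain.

A peptide image records whatever survives until measurement, including the products of enzymes that kept working after death. Freezing interrupts those enzymes without inactivating them, and they probably resume on the thawed section. Even a brain snap-frozen at one minute can therefore show depleted parents and severalfold inflated fragments. Agreement between animals offers no reassurance, because identical handling reproduces the same losses.

To answer his question, he needs fresh brains that are heated first and frozen second. He can anticipate about two to six times as much signal from many intact peptides, and otherwise undetected ones such as nociceptin and neuropeptide-γ may emerge.

Before decapitation, he should preheat a conductive stabilizer to 95 °C. He should then load the unfrozen brain in one piece, draw the air out of the holder for close thermal contact, and run the fresh-tissue program designed to preserve structure. Heating has to start within a minute of decapitation, after an equal delay for all animals. Once the instrument has completed the time appropriate to that thickness, heating the brain right through, he can freeze it for storage at −80 °C. Sectioning and imaging follow, with root-mean-square normalization.

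The price is minor flattening, some dryness and scattered small cavities. These are acceptable at his 150 µm spacing, although much finer work would require a look at the morphology beforehand.

He should verify the change on a small set of heated and unheated brains. In every region, he should calculate R = fragment intensity / parent intensity, pairing substance P(1–9) with substance P and dynorphin A(2–8) with dynorphin A(1–8). Successful stabilization reduces R by moving the two signals in opposite directions, which a uniform improvement in detection cannot do. The expected gain is approximate, and some longer proenkephalin peptides may show none.

Without a stabilizer, he should restrict himself to mapping abundant peptides, state R, and draw no conclusions from missing peaks.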